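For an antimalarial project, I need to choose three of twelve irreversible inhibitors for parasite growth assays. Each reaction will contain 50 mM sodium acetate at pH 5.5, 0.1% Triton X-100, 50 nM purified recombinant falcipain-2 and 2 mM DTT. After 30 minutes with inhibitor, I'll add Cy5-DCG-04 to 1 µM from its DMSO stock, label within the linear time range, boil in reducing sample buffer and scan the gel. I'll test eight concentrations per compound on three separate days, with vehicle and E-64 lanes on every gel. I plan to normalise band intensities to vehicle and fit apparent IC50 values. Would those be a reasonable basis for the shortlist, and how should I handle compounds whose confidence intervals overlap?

Apparent IC50 values can rank irreversible inhibitors when the incubation time is identical, but your conditions risk making the best compounds look alike. Each inhibitor molecule removes at most one enzyme molecule, so halving the signal from 50 nM active falcipain-2 takes at least 25 nM compound, however fast it reacts. Over 30 minutes, an inactivation efficiency of 10,000 per molar per second already gives an IC50 of roughly 50 nM. Compounds ten and a hundred times faster would both land near 25 nM. The floor will be lower if some of your enzyme is inactive, and I can't tell whether your series is potent enough to reach it, but it is quite plausible for covalent cysteine protease inhibitors.

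That affects what overlapping intervals mean. Well above the floor, overlap suggests that any difference is modest relative to your precision. Near it, overlap could conceal a large difference in reactivity, and further replicates would mostly measure stock concentration errors. Vehicle and E-64 lanes would look normal either way.

The rest of the assay seems sound. The probe cannot displace an irreversibly bound inhibitor, and linear labelling keeps the signal proportional to surviving enzyme. Triton makes aggregation artefacts less likely. DTT can consume electrophiles, but very little is in its reactive thiolate form at pH 5.5, and boiling should leave the probe's thioether linkage intact.

Run the twelve as planned, fitting log IC50 separately for each day. If more than three fall below about 100 nM, retest only those with 5 nM enzyme and a five-minute preincubation, shifting the dilution series as needed and confirming that brief labelling still gives a linear, measurable vehicle band. Take the best three from that comparison, or otherwise from the original ranking. Treat any remaining overlap as a tie, and settle it on solubility, likely permeability and chemical diversity.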